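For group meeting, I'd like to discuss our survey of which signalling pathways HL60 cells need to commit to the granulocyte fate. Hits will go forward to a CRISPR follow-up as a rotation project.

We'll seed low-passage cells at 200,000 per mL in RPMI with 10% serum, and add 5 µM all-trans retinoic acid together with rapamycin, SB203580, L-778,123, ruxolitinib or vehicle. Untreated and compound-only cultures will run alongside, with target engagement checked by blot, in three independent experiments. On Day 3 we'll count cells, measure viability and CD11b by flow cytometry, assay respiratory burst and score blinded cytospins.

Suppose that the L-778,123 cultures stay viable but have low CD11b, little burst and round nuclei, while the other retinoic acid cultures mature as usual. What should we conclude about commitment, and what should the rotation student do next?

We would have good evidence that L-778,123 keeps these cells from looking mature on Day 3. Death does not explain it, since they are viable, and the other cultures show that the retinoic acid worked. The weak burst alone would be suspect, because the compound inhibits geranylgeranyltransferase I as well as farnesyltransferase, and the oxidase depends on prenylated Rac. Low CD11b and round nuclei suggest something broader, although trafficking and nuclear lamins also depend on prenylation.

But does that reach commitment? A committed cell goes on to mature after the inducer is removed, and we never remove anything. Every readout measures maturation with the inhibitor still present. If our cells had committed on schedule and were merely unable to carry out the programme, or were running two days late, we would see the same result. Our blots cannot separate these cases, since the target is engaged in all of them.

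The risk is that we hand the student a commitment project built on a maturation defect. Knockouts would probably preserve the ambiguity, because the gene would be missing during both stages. The useful thing to ask is where, between receiving the signal and looking mature, these cells first differ from the controls. All three assays sit at the far end, where losing prenylation could interfere directly. Gene induction comes earlier, and we have not looked at it. Abundant ITGAM mRNA with little surface CD11b, for example, would point to a problem after transcription, possibly in trafficking.

I would have the student start with RT-qPCR for several granulocytic genes, including ITGAM and ITGB2, after three days with neither agent, each alone or both. If the combination follows the retinoic acid pattern and clearly exceeds compound alone, the differentiation programme is under way. If viable cells fail to induce the panel, we have a block worth pursuing.

Because transcripts do not prove function, I would add a 24-hour washout of both retinoic acid arms and check whether CD11b and burst appear. Until the RNA results arrive, we make no claim about commitment and CRISPR waits.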